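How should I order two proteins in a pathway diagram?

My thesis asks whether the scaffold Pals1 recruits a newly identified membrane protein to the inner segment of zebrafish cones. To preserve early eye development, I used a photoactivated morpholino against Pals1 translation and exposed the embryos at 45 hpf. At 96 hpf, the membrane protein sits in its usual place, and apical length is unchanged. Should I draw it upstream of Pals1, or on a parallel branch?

Either diagram could wrongly rule out recruitment by Pals1, because your cones may have had plenty of it when they needed it. You released the morpholino just seven hours before differentiation begins at about 52 hpf. Stopping translation leaves existing protein in place, and depletion can take nearly a day.

Redo the knockdown before ordering anything. Subtract about 22 hours from onset and expose at 30 hpf, with flanking groups at 24, 36 and 42. Use a light dose that reproduces conventional knockdown when applied at 5 hpf, and carry unexposed, injected siblings through to fixation. Work with the latest time that shortens the apical domain without disturbing the layers. This timing is an estimate from a handful of polarity genes, so verify by staining that Pals1 is depleted at 52 hpf.

Next, count the cones and score localization only in those that have differentiated. Mislocalization would support dependence on Pals1, though possibly an indirect one. Normal localization despite confirmed depletion would leave both your diagrams open, and you would need the reciprocal knockdown to distinguish them.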